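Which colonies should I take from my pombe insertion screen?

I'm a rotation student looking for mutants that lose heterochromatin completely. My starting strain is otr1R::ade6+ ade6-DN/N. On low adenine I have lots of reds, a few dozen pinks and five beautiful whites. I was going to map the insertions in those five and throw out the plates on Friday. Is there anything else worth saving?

The color of complete heterochromatin loss depends on your endogenous ade6 allele: clr4∆ is almost white with ade6-m210, but clearly pink with ade6-DN/N. So save your pinks! Streak them on low adenine next to the parent and an ade6-DN/N clr4∆ reporter strain, and pursue those matching clr4∆. Your five whites aren't evidence of greater loss. They could be chaperone or transcription mutants, or have silenced a gene needed for pigment. Experience varies across labs, so check that control yourself and confirm candidates by H3K9me2 ChIP at dg and tlh.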